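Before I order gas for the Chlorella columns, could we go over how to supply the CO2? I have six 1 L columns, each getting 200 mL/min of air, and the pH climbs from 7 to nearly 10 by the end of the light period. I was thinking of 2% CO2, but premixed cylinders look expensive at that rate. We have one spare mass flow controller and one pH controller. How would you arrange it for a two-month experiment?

Buy pure CO2 and blend it into your air with the spare mass flow controller. Your total flow is 1.2 L/min, so 2% takes about 24 mL/min, or roughly 4 kg over two months running continuously. Premix would mean about 100 m³, or ten or more large cylinders. One food-grade cylinder of 6 to 10 kg, without a dip tube, leaves a good margin.

1. Fit a two-stage regulator, a normally closed solenoid, the flow controller and a check valve. Confirm that the controller is set for CO2 and is accurate this low. A 50 or 100 mL/min range is ideal.
2. Tee the CO2 into the air ahead of a humidifier bottle, which also mixes the gases. Split to six lines, each with a needle valve, rotameter and 0.2 µm hydrophobic filter.
3. Put the solenoid on the light timer and leave the air running constantly. The cells need no CO2 in the dark.
4. Gas uninoculated medium for a few hours first, starting at 1%. If it falls below about pH 6.5, add sodium bicarbonate. Around 5 mM gives a pH near 7.2 under 2% CO2.
5. Use the pH controller to monitor one column, and spot-check the others late in the light period. Raise the CO2 towards 2% or beyond as the cultures thicken, aiming for pH 7 to 8.

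I prefer a fixed blend because every column receives the same gas, and one drifting probe can't upset all six. If they are identical replicates and tight pH matters, let the pH controller switch a 3 to 5% blend at about pH 7.5. If your flow controller is too large, a fine needle valve and small rotameter will do.

Secure the cylinder in a ventilated space, with a CO2 alarm if the room is small. Soap-test the fittings, since a small leak can use more than the cultures do, and track the cylinder by weight, because its pressure barely falls until it is nearly empty.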